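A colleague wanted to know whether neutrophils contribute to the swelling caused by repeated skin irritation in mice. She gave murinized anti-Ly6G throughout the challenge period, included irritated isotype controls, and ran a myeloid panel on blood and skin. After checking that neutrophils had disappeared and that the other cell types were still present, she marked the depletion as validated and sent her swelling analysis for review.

Compare absolute monocyte counts with the irritated controls, in both blood and skin, before interpreting swelling. Being present does not mean being unchanged: this antibody can eliminate neutrophils yet increase monocytes, potentially masking or creating a difference. Support for this comes from few animals, so measure it here, per microliter and per fixed skin area. Should monocytes be elevated, repeat with another regimen, such as the less efficient rat 1A8, alongside its own control. Accept that repeat only if tissue neutrophils fall substantially while monocytes hold steady.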